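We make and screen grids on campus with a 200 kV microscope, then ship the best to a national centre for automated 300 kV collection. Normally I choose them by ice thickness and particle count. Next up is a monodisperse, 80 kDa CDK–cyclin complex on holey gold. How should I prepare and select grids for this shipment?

Good ice can hide particles that all face one way, a known tendency of small CDK–cyclins. The map then smears at either voltage, and tilting at the centre would restore only some coverage.

Freeze 0.4 mg/mL complex with and without 200 µM of the lysine-rich, cyclin B1-like 21-residue additive peptide. Its track record is short, so the control matters. On your own microscope, take at least 500 movies per condition and reconstruct them in 3D. Ship only grids giving widely spread views, similar resolution in all directions and density without streaks.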